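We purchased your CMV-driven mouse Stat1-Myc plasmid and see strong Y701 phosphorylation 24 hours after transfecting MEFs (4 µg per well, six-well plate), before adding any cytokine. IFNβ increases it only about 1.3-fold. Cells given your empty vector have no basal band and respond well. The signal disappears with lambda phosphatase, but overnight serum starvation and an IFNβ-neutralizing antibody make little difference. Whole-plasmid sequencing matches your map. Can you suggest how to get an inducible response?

The most likely cause is too much STAT1. Overexpression alone can produce Y701 phosphorylation in MEFs, even without the type I interferon receptor, leaving little room for induction, and 4 µg is a high dose for one well. Your controls show that the phosphorylation is real and argue against serum, secreted IFNβ, a general response to plasmid DNA or a construct error.

The level that gives a clean baseline, if any, has to be found in your cells. We suggest titrating 0.05, 0.1, 0.25, 0.5 and 1 µg per well, bringing the total to 2 µg with empty vector and scaling the transfection reagent to match. Change the medium after four to six hours. The next day, split each transfection into two wells so that expression is matched, and at 48 hours treat one with 500 to 1,000 U/ml mouse IFNβ for 30 minutes. Include empty vector and your original condition for comparison.

Blot for pY701, total STAT1 and Myc, and choose the lowest dose that gives detectable Myc with little basal phosphorylation. Your MEFs have endogenous STAT1 that may run very close to the tagged protein, so confirm induction by blotting untreated and treated Myc immunoprecipitates for pY701. Myc immunofluorescence is also worthwhile, because MEFs transfect unevenly and a few very bright cells can dominate the basal signal even when average expression looks modest.

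If the background persists at low doses, repeat the titration in Ifnar1-null MEFs if available. A band that rises with STAT1 dose in those cells points to overexpression. A cytokine that your antibody misses, such as IFNα, is less likely but could contribute. To check, transfer medium from the transfected cells to untransfected MEFs for 30 minutes. If it induces pY701, try an IFNAR1-blocking antibody and an endotoxin-free plasmid preparation, using mouse IFNγ to test inducibility while the receptor is blocked. Neither will remove background caused by overexpression itself. Inactive medium points back to expression level. You can also check JAK dependence with 1 µM ruxolitinib for two hours, although it must be washed out thoroughly before stimulation.

Should no transient dose give a clean baseline, move the insert to a weaker promoter such as PGK, or a doxycycline-inducible vector, and select a stable pool with near-endogenous expression. Stat1-null MEFs are ideal if you need to attribute the whole response to the construct.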